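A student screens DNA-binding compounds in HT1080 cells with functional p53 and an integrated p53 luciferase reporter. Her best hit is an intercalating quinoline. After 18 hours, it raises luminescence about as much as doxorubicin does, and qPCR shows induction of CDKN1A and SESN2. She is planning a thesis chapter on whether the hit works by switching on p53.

**Question 1. What can she conclude from the agreement between her assays?**

She can state only that the reporter and transcripts rose, with the requirement for p53 still unknown. Intercalators that weaken nucleosomes can activate integrated reporters independently of p53, and at least one induces endogenous targets likewise. A single chromatin effect could therefore explain both observations. Resemblance to doxorubicin is uninformative because that drug causes histone eviction along with DNA damage. Even p53 accumulation could accompany induction without causing it.

**Question 2. Which experiment would answer her question?**

Above all, she must run both assays in otherwise matched cells with and without p53. She should pool knockout clones, confirm that the normally scarce protein stays absent after drug treatment, and cross-check with dominant-negative p53.

She needs bleomycin or etoposide to damage DNA without removing histones, which should trigger the reporter only when p53 is present. Aclarubicin or CBL0137 should trigger it regardless. Concentrations should be close together, because a chromatin response can peak within an approximately threefold span. Ethynyl uridine uptake will show whether total RNA synthesis changes.

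**Question 3. How should she analyze and follow up the outcome?**

She should confirm that knockout signals exceed background and normalize to cell number. With treated signal T and vehicle signal V, she reports T/V and T − V for each genotype. Both are needed because knockout can shrink V by more than two orders of magnitude.

Abolished induction means p53 dependence. Retained induction means that some of the response is independent, although individual genes may still rely partly on p53. In that event, she should test whether chromatin loses histones or its micrococcal nuclease ladder. Comet tails, γH2AX and p53 serine 15 phosphorylation, measured in parallel, should remain near vehicle levels if the damage is confined to chromatin.

The supporting evidence involves few compounds and cell lines, and laboratories have reached differing results, so she must check that the controls behave as predicted in her cells.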